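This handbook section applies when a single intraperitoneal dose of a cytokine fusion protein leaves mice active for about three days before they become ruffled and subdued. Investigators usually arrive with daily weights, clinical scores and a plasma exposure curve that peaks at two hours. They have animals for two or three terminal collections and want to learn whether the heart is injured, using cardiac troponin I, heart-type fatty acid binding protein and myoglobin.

Collect at about 24 and 48 hours, and put any third group at 6–8 hours. Peak exposure can precede injury, while visible illness can arrive after the markers have cleared from a mouse whose heart is still damaged.

1. Confirm the symptom-free period from clinical scores. Shift the 24-hour group earlier if it approaches onset, because the aim is to sample apparently healthy mice.
2. Keep both main collections, because some laboratories see troponin gone after 36 hours and others still find it at 48. The evidence is narrow, so verify the timing with a local 2–72-hour series when animals allow.
3. Bleed time-matched vehicle mice identically, avoiding cardiac puncture because the needle injures heart muscle.
4. Compare all three markers but prioritize troponin, as skeletal muscle releases the others too.
5. Save glutaraldehyde-fixed heart for electron microscopy, including from later welfare culls. Routine histology and echocardiography can miss damage, so neither rescues a mistimed bleed or outweighs raised troponin.
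6. State the sampling hours with any negative finding, because other times remain untested.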